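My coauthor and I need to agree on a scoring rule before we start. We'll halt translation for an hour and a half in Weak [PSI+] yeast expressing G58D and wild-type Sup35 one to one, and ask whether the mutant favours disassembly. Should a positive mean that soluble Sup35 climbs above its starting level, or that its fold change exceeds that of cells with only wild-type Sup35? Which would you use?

Use the second rule. Wild-type Weak cells lose soluble Sup35 when translation is blocked, and an equal share of G58D prevents that loss. Your first rule could call this a negative.

Run both strains side by side and work out soluble after / soluble before for each, so that you have a measured baseline. Give a parallel mutant culture guanidine as well as cycloheximide to inhibit Hsp104. Score the result as indirect evidence of enhanced disassembly when the mutant's fold change is above the wild type's and drops with guanidine, whether or not anything climbs.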